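A sparse Golgi-Cox stain of thawed human brain might be read as evidence that the donor had few neurons. Yet unfixed tissue digests itself in the warm staining bath, probably before the metal salts penetrate. Staining in ice water preserves many more cells.

Fragmented RNA from nematodes can similarly be mistaken for variation between animals. When worms are opened by warm protease digestion, their RNA probably degrades before the nucleases are disabled. Both specimens keep reacting after collection, and the result is blamed on the organism.

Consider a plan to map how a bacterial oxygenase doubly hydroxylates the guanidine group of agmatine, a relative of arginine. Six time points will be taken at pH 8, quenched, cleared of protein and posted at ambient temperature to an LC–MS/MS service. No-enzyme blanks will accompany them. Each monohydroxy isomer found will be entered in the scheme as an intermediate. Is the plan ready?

The parcel corresponds to the warm bath, and the dihydroxy product to the perishable tissue or RNA. The match has a limit, however: disabling enzymes may not protect this sample. Dihydroxyarginine can fall back to monohydroxyarginine after protein removal, and the agmatine product should be suspected of doing likewise. Loss of the first-installed hydroxyl would add a false branch to the scheme, while the blanks stayed clean.

The plan therefore needs a test of whether its intermediates are really breakdown products. Run a reaction beside the instrument and analyze the supernatant at once. Keep it at room temperature with an internal standard, and repeat after hours, a day and a week. If an isomer rises as the dihydroxy signal falls, withhold its direct arrow from agmatine, and measure the full time course fresh.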